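Digesting proteins on silica beads is meant to turn them into peptides that a mass spectrometer can identify. An overnight digest at room temperature finds fewer proteins than a brief, hot one with heat-stable enzyme, possibly because the clumps stay closed. Whatever remains on the beads simply goes unreported.

Now consider testing antibiotics on catheter pieces implanted in mice. An active drug can appear useless against bacteria in intact tubing, probably because tissue plugs keep it out. Opening the tubing can reveal its activity. Both methods can mistake what a reagent could reach for everything there was to act on. Keep that in mind for this problem.

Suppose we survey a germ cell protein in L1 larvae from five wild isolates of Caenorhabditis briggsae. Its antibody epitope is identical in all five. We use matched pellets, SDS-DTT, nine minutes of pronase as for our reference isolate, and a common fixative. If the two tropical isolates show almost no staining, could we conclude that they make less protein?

Notice that we have tested the way in on just one sample. Wherever entry is harder, the contents will be underestimated. Our antibody stands where the enzyme and antibiotic stood, and the larval surface stands for the clump or plug. We could end up proposing climatic adaptation to explain two unopened samples.

In C. elegans, strains with no reported cuticle defect need anywhere from 7 to 30 minutes of pronase, and the odd one resists even that. The cause is unknown, and in C. briggsae the same variation is only a suspicion. So test it. Look at a drop from each tube every few minutes, and stop each when fragments and single cells begin to rise, checking with a control antibody that somatic nuclei stain. If access was the trouble, the germ cell signal should return. If an isolate never opens, its darkness tells you nothing about the protein.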